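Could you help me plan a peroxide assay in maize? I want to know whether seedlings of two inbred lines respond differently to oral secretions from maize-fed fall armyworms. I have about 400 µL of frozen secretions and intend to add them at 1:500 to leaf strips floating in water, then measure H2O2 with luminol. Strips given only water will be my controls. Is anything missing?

Test the secretions on the assay itself before you cut any leaves. Put 2 µM H2O2 into water with and without secretions at 1:500, wait five minutes, and read both with luminol. Less light with secretions means that they interfere, either by quenching the signal or by consuming peroxide.

The reason to check is that crude secretions from rice-fed Mythimna loreyi lower luminol light at that very dilution, so a flat trace from rice strips cannot show that there was no burst. Water controls miss this because they contain neither the stimulus nor the interference. Whether maize-fed fall armyworms cause the same trouble isn't established.

If your sample does lose light, try the approach that works for rice. Dialyze in 3.5 kDa cut-off tubing, keep the inside fraction, and repeat the leaf-free test at 1:100, since dialysis may not remove the interference. Apply that dilution to strips rested in sterile water, and read them beside water controls before treatment and at one, three and five hours. If the crude sample leaves the light unchanged, carry on with your original design.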